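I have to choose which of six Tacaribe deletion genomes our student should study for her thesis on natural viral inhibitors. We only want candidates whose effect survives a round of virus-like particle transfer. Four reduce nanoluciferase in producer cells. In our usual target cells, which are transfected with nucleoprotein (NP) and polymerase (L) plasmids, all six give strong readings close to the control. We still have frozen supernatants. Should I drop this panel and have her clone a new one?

Retest those supernatants on untransfected target cells before discarding any candidate. Targets overexpressing NP and L can read close to the control even when the particles contain less minigenome. Abundant helper protein probably removes the shortage that deletion genomes exploit, so your present readings cannot support the decision.

Begin by thawing equally handled aliquots, including the no-deletion control. Apply equal volumes to untransfected targets and to your usual supplemented targets, and read both after 72 hours.

Include supernatant from producers lacking L, along with a dilution series of the control. The untransfected readout is usable if the control stands clearly above that background and drops on dilution. If it is too weak, introduce helpers at titrated doses adjusted for well area, and require the dilution response again.

Next, calculate a ratio for every candidate by dividing its signal by the no-deletion signal from the same kind of target. Shortlist those whose untransfected ratios stay below one across independent preparations. A supplemented ratio near one should not count against them, as that is the pattern masking produces.

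Before rejecting the remainder, review the producer conditions. Halving NP and L together should clearly lower the signal, and the minigenome should approach natural segment length. Excess helpers or a very short minigenome can make a useful candidate look inactive.

Finally, measure minigenome and deletion RNA in the particles from your shortlist. This will show whether reduced delivery could explain the effect. If the thesis depends on competition continuing inside the targets, she will also need a comparison at equal minigenome input.

The evidence for masking is narrow, and competition remains an unproven explanation, but the paired plates will tell you whether it affected your panel. Clone new candidates only if these fail in an assay that has passed the checks.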